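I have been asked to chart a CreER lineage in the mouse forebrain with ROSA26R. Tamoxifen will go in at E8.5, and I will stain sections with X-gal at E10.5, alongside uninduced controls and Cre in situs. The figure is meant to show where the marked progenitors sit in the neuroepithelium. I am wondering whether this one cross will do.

Blank regions mislead when they are taken to mean that a lineage supplies no neurons. For that claim I would check Cre timing and efficiency, then test ROSA26R against a Tau reporter, since labs disagree about its neuronal coverage. But my figure locates progenitors. ROSA26R is the right reporter for those, and Tau would miss them. One cross will do. With clean uninduced controls and Cre confined to the expected domain, I will plot the blue neuroepithelial cells as the marked progenitors.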